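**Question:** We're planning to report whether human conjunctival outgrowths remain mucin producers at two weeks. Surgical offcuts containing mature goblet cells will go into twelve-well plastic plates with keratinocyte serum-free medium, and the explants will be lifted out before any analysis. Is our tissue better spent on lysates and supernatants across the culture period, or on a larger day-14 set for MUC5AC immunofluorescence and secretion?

**Best answer:** Many people would worry about the original explant contaminating the harvested cells, but you are removing it.

The weakness of the day-14 design is that it deduces ongoing activity from a single inventory. When both inflow and outflow dwindle, an inventory can look healthy for a long time. Human cells given a p97 inhibitor illustrate this: the fraction in each cell-cycle phase looks normal because all phases stall together.

For you, the inventory is packaged mucin, with synthesis adding and secretion subtracting. Granules filled before surgery might sustain both of your endpoint signals, and you would report production that had ceased.

Go with the series. In your conditions, staining and reduced secretion persist even when MUC5AC mRNA can no longer be found and full-size protein is nearly absent, although nobody has proved that old granules are the reason.

Freeze dispase-isolated epithelium from every donor on day 0, because much of the loss comes in the first week. Harvest sister wells on days 7 and 14. Run RT-qPCR, and quantify the blot signal around 500 kDa and above, disregarding the persistent 100–200 kDa bands. Measure lysate and supernatant mucin separately by UEA-1 lectin assay, over equal intervals and per total cell protein. Call a culture a producer only if transcript, large protein, storage and secretion all hold up.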